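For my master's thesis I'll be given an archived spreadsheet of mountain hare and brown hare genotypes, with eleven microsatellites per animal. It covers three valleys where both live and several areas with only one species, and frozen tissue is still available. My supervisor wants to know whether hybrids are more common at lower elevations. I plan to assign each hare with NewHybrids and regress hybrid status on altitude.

The regression would treat hybrid status as something I observed, when it is really an inference from eleven loci. Panels this small can call pure animals hybrids, and I don't know whether this one does. I could spend a year explaining the altitude of classification errors.

So my first chapter has to test the labels. I'll take hares from the single-species areas and have hybriddetective build pure, F1, F2 and backcross genotypes from them. Running those with my intended settings tells me how often a pure hare is miscalled and how often a hybrid is recognized.

Calls can also depend on which animals share a run. I'll therefore compare each valley analyzed separately with all three pooled, and vary the references.

I want to see rare miscalls, good recovery of hybrids, and a valley call rate that dwarfs the error rate in each arrangement. With all three, I can fit the model. Without them, I'll try a stricter threshold and request tissue from the candidates and both reference groups for typing at thousands of SNPs. If that is beyond the budget, I'll present the candidates as putative and leave the elevation question until SNP data exist.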